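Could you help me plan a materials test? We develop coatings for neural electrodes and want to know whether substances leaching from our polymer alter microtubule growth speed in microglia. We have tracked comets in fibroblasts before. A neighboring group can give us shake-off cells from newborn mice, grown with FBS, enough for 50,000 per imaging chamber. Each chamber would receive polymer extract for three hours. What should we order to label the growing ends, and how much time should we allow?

Order single-stranded AAV-DJ carrying CBh and an eGFP-fused plus-tip-binding peptide, and allow two days. You may hear that microglia demand mRNA, or an evolved capsid and most of a week. Your preparation generally accepts this off-the-shelf capsid, so those routes would add work or age the cultures needlessly.

Coat the glass with collagen IV and plate in DMEM with 10% FBS plus 10 ng/mL CSF-1. Next morning, give 5 × 10^4 genomes per cell. Multiply by your 50,000 cells and divide by the titer: a stock at 5 × 10^11/mL requires 5 µL. Add extract 45 hours later and film at 48 hours, staying within four days of plating. Expect modest, consistent fluorescence, which is good for measuring speed.

Groups differ in their success with this, so first bracket the dose threefold each way, count green cells, and keep the least virus that supports five-minute tracking. The vector should not detectably induce inflammatory markers, but before attributing anything to your polymer, measure Ptgs2, Nos2 and Il1b transcripts against untreated and LPS controls.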